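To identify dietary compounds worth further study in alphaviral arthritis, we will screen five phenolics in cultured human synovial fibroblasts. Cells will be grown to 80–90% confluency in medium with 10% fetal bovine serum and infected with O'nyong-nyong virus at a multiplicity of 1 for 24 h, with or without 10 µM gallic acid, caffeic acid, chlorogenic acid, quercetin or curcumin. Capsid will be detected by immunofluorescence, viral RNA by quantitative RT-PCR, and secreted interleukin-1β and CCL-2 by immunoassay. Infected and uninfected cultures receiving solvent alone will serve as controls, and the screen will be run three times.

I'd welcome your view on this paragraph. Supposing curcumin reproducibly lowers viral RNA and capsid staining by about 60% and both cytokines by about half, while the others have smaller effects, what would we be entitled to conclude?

Let's ask what these readouts assume. They work best with compounds that leave cell number and detection alone, and curcumin can disturb both.

Losing half the cells could halve the cytokines, and we have no viability assay listed. However, 10 µM for 24 hours is usually tolerated by nearly confluent fibroblasts in 10% serum, which binds much of the curcumin. Simple cell loss also wouldn't readily explain less capsid per cell or less viral RNA per housekeeping transcript. Toxicity is therefore an unlikely full explanation, though we should count nuclei and confirm viability before calling the effect selective.

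Curcumin also fluoresces, but washing removes much of it, and an imaging artefact couldn't explain the matching PCR result.

Finally, cytokines report inflammation independently only if the stimulus stays constant. Here viral burden falls by 60%, which could easily account for their halving.

We can conclude that curcumin is the strongest of the five under these conditions, lowering viral markers and the accompanying cytokine release, and that it merits follow-up with dose-response, viability and infectious-titre measurements. We haven't shown a separate anti-inflammatory action, a mechanism or a dietary benefit, particularly as eating curcumin gives free plasma concentrations far below 10 µM.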